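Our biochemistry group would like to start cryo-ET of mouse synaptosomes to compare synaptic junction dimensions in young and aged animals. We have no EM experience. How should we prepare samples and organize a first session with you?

Start with a pilot on one young and one aged mouse, and book a planning chat so we can arrange same-day freezing and a later microscope day.

Homogenize fresh tissue gently in cold 0.32 M buffered sucrose, spin at 1,000 g for 10 minutes, then pellet the supernatant at 12,000 g for 15 minutes. Wash into HEPES-buffered saline with 1 to 2 mM calcium, since sucrose reduces contrast. Add a Percoll gradient only if screening shows excessive myelin.

Bring 100 microliters at about 2 mg/mL protein on ice, unfixed and never frozen. We'd freeze several dilutions with gold markers and aim for 10 to 20 tomograms.

For the main study, budget about five mice per age and 20 to 30 junctions each, prepared in young and aged pairs and measured blind. Analyze junctions with sealed postsynaptic compartments separately from those with open membrane patches. Open ones may have wider clefts in some preparations, so a changed mixture could mimic an age effect.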